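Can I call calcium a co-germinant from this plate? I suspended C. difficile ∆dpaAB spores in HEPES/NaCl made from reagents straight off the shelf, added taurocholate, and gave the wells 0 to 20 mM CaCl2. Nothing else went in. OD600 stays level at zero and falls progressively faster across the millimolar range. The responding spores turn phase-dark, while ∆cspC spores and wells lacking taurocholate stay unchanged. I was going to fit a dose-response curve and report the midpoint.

Yes, go ahead and fit it. A flat minus-calcium trace deserves suspicion when it was obtained by depletion, with EGTA or possibly Chelex. Germination appears to need low-micromolar calcium, probably as a cofactor, and removing that trace can stop spores whichever signals are present.

Your buffer was made from untreated reagents and contains no chelator, so the background calcium is present in every well. Your series varies only the added calcium. The level baseline is what one expects from taurocholate without a co-germinant, and the response lies in the millimolar range where calcium acts as one. Your microscopy and controls also show that the OD loss reflects germination.

Normalize each trace to its starting OD600, subtract the matching ∆cspC drift, and take either the maximum rate or the loss at a fixed time. Fit that against added CaCl2, and report the half-maximal concentration with its uncertainty across independent spore preparations. State the taurocholate concentration and label the zero "no added calcium." You can conclude that calcium serves as a co-germinant with taurocholate under your conditions.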